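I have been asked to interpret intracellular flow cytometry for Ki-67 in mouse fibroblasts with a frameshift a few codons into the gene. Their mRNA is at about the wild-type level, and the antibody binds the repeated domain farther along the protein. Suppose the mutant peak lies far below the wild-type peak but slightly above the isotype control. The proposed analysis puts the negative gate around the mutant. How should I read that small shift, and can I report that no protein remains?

The gate is the part I must change. Drawing it around the mutant makes those cells negative by definition. Mouse fibroblasts with this sort of edit can make a little Ki-67 from the surviving mRNA, and a cytometer would register that protein just as a microscope does. The isotype control cannot settle things, since it does not share my antibody's particular cross-reactions.

I can probe the shift by giving mutant and wild-type cells two independent siRNAs and a control siRNA. I will confirm knockdown, allow for protein turnover and keep the settings fixed. A fall with both siRNAs indicates residual protein. A shift that stays while wild-type signal clears is probably background, and poor knockdown tells me nothing.

To report that none remains, I need an independent null verified to lack the transcript, stained in the same batch. With linear-scale intensities for mutant (M), null (N) and wild type (W), (M − N)/(W − N) gives me a first estimate of the remaining fraction.

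For now I will report strong depletion, leave the shift unresolved and wait for the null before setting that gate.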